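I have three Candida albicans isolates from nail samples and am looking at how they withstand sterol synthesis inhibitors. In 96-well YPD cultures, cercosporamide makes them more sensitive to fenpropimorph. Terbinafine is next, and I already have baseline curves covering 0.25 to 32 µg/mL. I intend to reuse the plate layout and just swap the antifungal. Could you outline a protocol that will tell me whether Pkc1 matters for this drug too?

Swap the inhibitor as well, and use staurosporine. Your fenpropimorph results do not validate cercosporamide for another drug, even one in the same pathway. With terbinafine it can show no enhancement although genetic impairment of Pkc1 sensitizes cells, and it is reported to make hypersensitive mutants resistant. Inactivation between the compounds is only a proposed explanation, and the evidence is slim, so consider keeping a cercosporamide row to see how it behaves in your hands.

Begin by finding a staurosporine dose for each isolate. Cover about 5 to 1,000 ng/mL in twofold dilutions without antifungal, and take the top concentration that retains around 90% growth. Treat 37.5 ng/mL as a landmark, but let your titration decide.

Next, lay out your terbinafine range twice, adding staurosporine to one set and solvent to the other. Check against your baseline curves that some concentrations leave more than half of normal growth. Add blanks and terbinafine-free wells for both sets, incubate for 48 hours at 30°C, and measure OD600.

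Calculate relative growth as (well − blank) / (matching terbinafine-free well − blank). The lowest concentration at or below 0.20 is the MIC80. If staurosporine lowers it, Pkc1 is a likely contributor, though this inhibitor hits enough other kinases that you will need genetic confirmation in your isolates.

If an isolate does not respond, make sure your stock enhances micafungin. Because an active stock can still be incompatible, also see whether it increases growth where terbinafine is inhibitory, and whether it rescues a hypersensitive strain if you have one. Rescue means changing inhibitors before concluding anything.

A negative that survives these checks may be real. High Cdr1 efflux can preserve much fluconazole resistance under Pkc1 inhibition, but do not assume the same for terbinafine. Repeat the dose and compatibility checks if you move away from YPD.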